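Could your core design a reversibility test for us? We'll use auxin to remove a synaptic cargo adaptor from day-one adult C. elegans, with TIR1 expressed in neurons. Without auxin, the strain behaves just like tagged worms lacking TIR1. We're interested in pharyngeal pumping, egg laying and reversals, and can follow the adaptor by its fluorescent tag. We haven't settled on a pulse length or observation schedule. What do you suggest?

Leaky degradation would normally be our first question, but your comparison without TIR1 is reassuring. What shapes the design is that all three outputs are indirect. Activities that a protein merely supplies can continue after it disappears, possibly on remaining stock, and replacing the protein can take far longer than removing it.

Pumping, for example, might look untouched when the auxin ends and drop the next day. Following only the early defects would make the treatment seem more reversible than it is. Swimming shows such a late decline after kinesin-1 depletion, though whether your three behaviours do so with this adaptor will need measuring.

Because behaviours lag by different amounts, one can be starting to fail while another is mending, so we'd establish onsets before trying any washout. We'll score all three from 1 to 24 hours on continuous auxin, staggering starts so that the adults are tested at one age. We'll then choose the shortest pulse giving your defect of interest and track fluorescence afterwards, counting the entire dim period as depletion. If that exceeds a behaviour's onset delay, we'll anticipate a late decline. All three will be scored at removal, 24 and 48 hours against age-matched controls.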